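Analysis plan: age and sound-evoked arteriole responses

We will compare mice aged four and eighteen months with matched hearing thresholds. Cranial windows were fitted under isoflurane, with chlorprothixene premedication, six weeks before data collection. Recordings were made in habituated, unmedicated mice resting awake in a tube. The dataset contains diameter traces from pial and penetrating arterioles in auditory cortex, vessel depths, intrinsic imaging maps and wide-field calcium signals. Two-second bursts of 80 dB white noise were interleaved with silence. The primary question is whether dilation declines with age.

We first considered whether drug exposure could conceal an age effect. Chlorprothixene acting during imaging can suppress nearly all arteriolar dilation despite ordinary-looking wide-field calcium responses. Experiments that require immobilisation by drugs are therefore better run on about 1% isoflurane alone, below the level of roughly 1.5% at which blunting is reported. In this dataset, both drugs were confined to surgery six weeks earlier, and the animals were awake for recording. The standard analysis will proceed without adjustment for sedation.

1. Vessels will be included if the intrinsic maps place them within responsive cortex and identify them as arterial.
2. Age groups will be matched on vessel calibre and depth. Depth matters for timing, because a segment 250 µm deeper can respond a few tenths of a second sooner.
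3. Trials with substantial movement will be removed by an analyst unaware of age.
4. The peak search window will be fixed from awake pilot traces before groups are compared. No allowance for anaesthetic delay is needed. We will verify that diameter returns to baseline between trials.
5. Each vessel's trials will be averaged. The primary outcome will be 100 × (peak diameter − baseline diameter) / baseline diameter.
6. Vessel values will be averaged within each mouse, and the difference between ages will be reported with a confidence interval. Baseline diameter, onset time and peak time will be secondary outcomes.

Because published findings on these responses and their drug sensitivity are mixed, we will check measurement quality in our own data. Silent trials will undergo identical processing, and dilation in young animals must clearly exceed the resulting values. Anyone reusing this plan should repeat that check.

Provided it passes, smaller dilation in older mice will be read as an age-associated reduction in the vascular response. Similar calcium signals between ages would not, in this preparation, be grounds to suspect a sedative artefact.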